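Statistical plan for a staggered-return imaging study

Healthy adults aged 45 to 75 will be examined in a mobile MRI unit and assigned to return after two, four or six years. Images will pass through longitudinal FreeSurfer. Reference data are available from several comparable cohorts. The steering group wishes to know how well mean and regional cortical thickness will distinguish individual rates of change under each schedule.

We anticipate that the mean will equal or modestly exceed the median region, since its lower error comes with proportionally lower true slope variance.

Reliability will be reported as S/(S + E/T), with T equal to 2, 8 and 18 for the respective schedules. Reference participants with at least four scans extending beyond four years will supply S, the variance of annual percentage change. Rescans days to weeks apart will supply E, half the variance of paired percentage differences. Both sources will be varied, as no single dataset gives a dependable ordering.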